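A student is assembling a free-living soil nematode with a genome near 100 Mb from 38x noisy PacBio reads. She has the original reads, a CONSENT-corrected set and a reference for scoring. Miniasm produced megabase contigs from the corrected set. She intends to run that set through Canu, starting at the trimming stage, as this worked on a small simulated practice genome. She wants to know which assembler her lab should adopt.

**1. Which reads should Canu receive, and why?**

It should receive the originals and correct them itself. Substituting CONSENT at this genome size can lower NGA50 some 13- to 30-fold and leave about a third of the genome out, even when miniasm handles the same reads well. If she sees such a collapse, she should rerun from raw reads before adjusting parameters.

**2. Why does her practice run offer little reassurance?**

A small genome can conceal the incompatibility, and simulated reads can favor Canu when real reads would favor miniasm. Evidence from real genomes is limited, so her own full dataset must decide the ranking.

**3. What would a fair comparison include?**

She needs Canu from raw reads, CONSENT followed by miniasm, and miniasm from raw reads followed by polishing. The third is there because prior correction can fragment miniasm assemblies as well. For each, she should record NGA50, misassemblies and base accuracy, then compare both total length and length in contigs over 50 kb with 100 Mb.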